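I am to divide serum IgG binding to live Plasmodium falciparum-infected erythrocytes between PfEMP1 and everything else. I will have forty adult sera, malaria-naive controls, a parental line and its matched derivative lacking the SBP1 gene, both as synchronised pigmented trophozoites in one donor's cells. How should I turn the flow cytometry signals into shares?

Differences in parasite age would be the usual worry, but both lines will be at the same stage.

I am also treating a disabled system as zero, which misleads when something merely turned down still supplies enough product to detect. A var promoter knock-down probably does this: about half its binding appears to involve leftover PfEMP1, which calls for stripping with 10 µg/mL trypsin. But that requires a working route to the surface. My line has lost the gene for a protein needed on that route, so it doesn't depend on repression holding.

I'll therefore do the ordinary subtraction on untreated cells. After staining at 1:10 and removing uninfected-cell and naive backgrounds, I'll call the parental signal P and the derivative's T, and report (P − T)/P for PfEMP1 and T/P for the rest.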